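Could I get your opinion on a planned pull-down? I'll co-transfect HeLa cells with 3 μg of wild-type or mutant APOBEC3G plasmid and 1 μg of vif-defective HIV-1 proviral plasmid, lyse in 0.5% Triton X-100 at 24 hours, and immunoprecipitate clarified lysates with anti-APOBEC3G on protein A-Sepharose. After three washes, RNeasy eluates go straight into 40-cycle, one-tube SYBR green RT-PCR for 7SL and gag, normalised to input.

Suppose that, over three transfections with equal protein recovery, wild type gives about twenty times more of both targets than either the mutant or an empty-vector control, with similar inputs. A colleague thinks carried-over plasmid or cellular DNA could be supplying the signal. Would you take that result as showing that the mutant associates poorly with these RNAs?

Let's start with what DNA could do. The proviral plasmid carries gag, the genome carries 7SL genes and related sequences, and RNeasy without DNase doesn't remove all DNA. A one-tube reaction would amplify either, so your colleague's mechanism exists.

Now we ask whether it could produce this pattern. All three conditions receive the same proviral plasmid and have the same cellular DNA, antibody and beads. DNA that simply sticks and survives the washes should appear in all three. The empty-vector sample therefore caps that background at about a twentieth of the wild-type signal. A shared background would actually shrink the apparent difference between wild type and mutant.

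To rescue the objection, we would need wild-type APOBEC3G itself to capture DNA for both targets. It does bind single-stranded DNA, but binds duplex DNA poorly, and plasmid and genomic DNA are mostly duplex. Triton lysis and clarification also remove most chromatin with the nuclei, while leaving abundant 7SL RNA, a known APOBEC3G partner, in the lysate. Selective DNA capture is a poor explanation for twentyfold enrichment of both. Plasmid could inflate the gag input, but it should do so similarly across conditions. A no-RT reaction on inputs and eluates would measure this cheaply, and matters mainly if we want an absolute percentage bound.

We might also wonder whether the mutant is simply expressed or precipitated less well, but equal protein recovery answers that.

So yes, we can take the result as showing that the mutant associates poorly with 7SL and gag-containing RNA under these conditions. Since it sits at the empty-vector level, we should report its association as indistinguishable from background, without treating twentyfold as an affinity ratio. The pull-down leaves open whether the mutation disrupts RNA contact directly or acts through folding or complex assembly.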